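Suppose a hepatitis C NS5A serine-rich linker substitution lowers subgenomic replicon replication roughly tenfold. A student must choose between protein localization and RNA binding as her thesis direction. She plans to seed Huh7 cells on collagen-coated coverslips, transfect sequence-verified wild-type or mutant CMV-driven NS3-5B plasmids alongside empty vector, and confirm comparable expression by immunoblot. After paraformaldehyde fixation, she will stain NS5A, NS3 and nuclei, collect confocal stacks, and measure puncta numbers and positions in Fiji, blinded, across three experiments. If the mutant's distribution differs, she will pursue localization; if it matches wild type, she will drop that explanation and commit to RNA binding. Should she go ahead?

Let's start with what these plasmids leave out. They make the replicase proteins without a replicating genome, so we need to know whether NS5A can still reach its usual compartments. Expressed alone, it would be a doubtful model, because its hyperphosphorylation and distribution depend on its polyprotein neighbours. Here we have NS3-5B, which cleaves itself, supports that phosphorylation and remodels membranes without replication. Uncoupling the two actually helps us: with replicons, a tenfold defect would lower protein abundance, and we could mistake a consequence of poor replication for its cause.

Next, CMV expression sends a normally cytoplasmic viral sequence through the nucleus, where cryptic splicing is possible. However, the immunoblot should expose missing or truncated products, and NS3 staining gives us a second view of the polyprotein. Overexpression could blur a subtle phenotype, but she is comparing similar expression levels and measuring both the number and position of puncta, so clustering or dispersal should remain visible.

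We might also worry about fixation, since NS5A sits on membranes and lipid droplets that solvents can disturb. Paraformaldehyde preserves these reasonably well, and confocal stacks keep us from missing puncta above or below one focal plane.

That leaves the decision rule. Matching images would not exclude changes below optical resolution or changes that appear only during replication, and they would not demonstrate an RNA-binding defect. Of these limits, replication matters most, because that is where she found the defect. Must NS5A behave the same way in both settings? A plasmid supplies protein continuously, whether or not it forms working complexes, while a replicon depends on NS5A assembling with viral RNA at productive sites. A substitution that disturbs those sites could look normal from a plasmid, and she would drop the right explanation. Equally, forced expression could make a mutant cluster when it would not during replication. Agreement between expression systems and replicons is mixed across labs, so she should check either outcome for her own mutant.

Returning to replicons brings back the worry that low replication itself changes the picture. We can control for that with unrelated mutants that replicate equally poorly. If they look normal and hers does not, low replication alone cannot explain the difference.

She should not choose from the plasmids alone. She should first image wild-type and mutant replicons about 72 hours after electroporation, beside two mutants outside the linker with similarly reduced replication and NS5A levels, and treat the plasmid result as supporting evidence.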